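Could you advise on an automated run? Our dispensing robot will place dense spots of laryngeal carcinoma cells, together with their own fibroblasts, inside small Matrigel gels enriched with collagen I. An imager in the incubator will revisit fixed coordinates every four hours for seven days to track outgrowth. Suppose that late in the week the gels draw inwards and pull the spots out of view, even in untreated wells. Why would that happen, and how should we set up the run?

Collagen-enriched small gels holding dense head and neck tumour cells and fibroblasts contract and break down, typically after about five days. Robotic seeding does not prevent this, and your software could score the shrinkage as reduced outgrowth.

The reason is unsettled. Collagen might stimulate the fibroblasts to pull harder, or a mixed gel, particularly one with less Matrigel, might just yield more easily. The plan is the same in both cases: remove the collagen and let the medium supply the push to invade.

Dispense 30 µL of pure Matrigel at 4 mg/mL into each well of a 96-well imaging plate and allow two hours for setting. Have the robot deposit 5,000 cells at a single point on top. Feed with equal volumes of complete Endothelial Cell Growth Medium 2 and DMEM/F12 with 10% serum that cancer-associated fibroblasts have conditioned. This feed matters, because ordinary serum medium on Matrigel gives small tumoroids that do not invade.

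Surface spots grown this way invade for seven days on an intact gel, so program your run around them.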